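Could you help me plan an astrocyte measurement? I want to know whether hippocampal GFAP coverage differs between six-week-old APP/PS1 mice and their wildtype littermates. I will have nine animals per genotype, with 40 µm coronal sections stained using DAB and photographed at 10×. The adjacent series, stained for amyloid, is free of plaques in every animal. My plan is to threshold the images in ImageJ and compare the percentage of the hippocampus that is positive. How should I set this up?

Go ahead with total percentage coverage, as you propose. That number can mislead in mice with abundant plaques, where it can drop below wildtype even as large GFAP-positive clusters expand. Labs differ in whether they see this, so people with such tissue need to check by measuring the clusters separately. Your adjacent sections have no plaques for astrocytes to gather around, and your question is about GFAP-positive area, which the total measures directly.

1. Choose seven or eight sections per mouse between bregma −1.34 and −3.80 mm, at matching levels across animals.
2. Stain both genotypes together, with the same DAB development time, and keep illumination and exposure constant. Take the most care here, because a darker batch can pass for a genotype difference.
3. Have someone code the files so that you work blind to genotype.
4. Convert the images to 8-bit and outline the hippocampus, leaving out folds and tears.
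5. Choose one threshold for the cohort. Overlay the mask on several originals to confirm that it follows astrocytes and excludes background.
6. For each mouse, divide the summed positive area by the summed outlined area and multiply by 100.
7. Compare the nine values from each genotype, and give the difference with its confidence interval.
8. Repeat with a slightly lower and a slightly higher threshold. If the direction changes, inspect the masks and try correcting the segmentation or staining before interpreting it.

If the comparison is stable across thresholds, report total coverage as your answer to whether GFAP-positive area differs at this age.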